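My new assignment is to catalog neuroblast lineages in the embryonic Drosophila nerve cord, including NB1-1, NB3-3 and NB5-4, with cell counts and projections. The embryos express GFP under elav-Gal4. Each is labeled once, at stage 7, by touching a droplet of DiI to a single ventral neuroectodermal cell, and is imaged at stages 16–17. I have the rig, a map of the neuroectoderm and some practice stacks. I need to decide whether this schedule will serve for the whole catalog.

I should keep the single labeling time at stage 7 and count the clones as usual.

Timing would worry me if I were inducing Flybow clones by heat shock. There, recombination appears to occur only once a neuroblast delaminates, often after its first division. An early shock then undersamples late neuroblasts and leaves out first-born neurons, which is why that approach needs a second cohort at stage 11 and caution over counts.

My label is DiI, and it is in the cell's membrane from the moment I apply it. A neuroblast carries it inward whenever it delaminates and shares it with its progeny from the first division onward. There is no recombination to wait for, so the ordinary procedure applies.

1. I will collect eggs for an hour, dechorionate them, mount them with the ventral neuroectoderm accessible and cover them with halocarbon oil.
2. At stage 7, I will label one cell per embryo and record its position, discarding embryos in which neighboring cells took up dye.
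3. Across embryos, I will spread my targets over the rows and columns of the neuroectoderm, since position determines which neuroblast I can get.
4. I will let the embryos develop in a dark, humid chamber, keeping fluorescence checks brief to limit damage.
5. At stages 16–17, I will take stacks, using GFP for orientation. Some labeled cells will have made epidermis, which is normal.
6. I will identify neural clones by cluster position and projections, count their cells and compare them with the standard descriptions.
7. If a lineage is underrepresented, I will label more cells in its region of origin at the same stage.

I can read healthy, well-filled clones as complete embryonic lineages. NB1-1 should include aCC and pCC, and NB3-3 and NB5-4 need no separate schedule.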